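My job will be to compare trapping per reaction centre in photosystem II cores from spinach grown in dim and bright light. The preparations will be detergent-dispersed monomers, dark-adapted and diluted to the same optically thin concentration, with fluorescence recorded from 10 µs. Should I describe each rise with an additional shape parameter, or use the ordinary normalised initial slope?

Unequal reabsorption of fluorescence is the obvious worry, but matched, optically thin samples dispose of it.

I am more interested in what the ordinary formula takes for granted, since anything wrongly left out ends up distorting the answer. It treats every photosystem as working alone. In leaves, closed centres can feed open neighbours, depressing the slope, and growth light probably changes this enough to reverse a comparison.

That transfer needs centres within nanometres of each other. Each of my particles will hold one centre and float far from the rest, whatever light the plant grew in. Independence is therefore a physical property of these samples, and a connectivity parameter would have no transfer to describe. I will use the ordinary slope and compare trapping across replicate preparations.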